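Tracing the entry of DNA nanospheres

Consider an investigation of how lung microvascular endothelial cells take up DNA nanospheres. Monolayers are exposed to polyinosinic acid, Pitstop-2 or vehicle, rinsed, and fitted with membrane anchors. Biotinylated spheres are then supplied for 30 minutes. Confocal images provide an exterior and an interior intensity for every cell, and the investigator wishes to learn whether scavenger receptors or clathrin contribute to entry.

The two intensities come from sequential staining. One fluorescent streptavidin saturates exposed spheres on fixed cells, and a second labels the remainder after permeabilisation. These pools have no fixed total, because spheres keep binding from the medium throughout the incubation.

A loss inside therefore need not produce a gain outside. Indeed, inhibitor pretreatment can reduce attachment itself, even through anchors that should need no endocytic machinery. The working prediction is that both intensities decline, in which case the interior signal alone may overstate the blockade.

After background subtraction, express each intensity as a fraction of its vehicle value, giving S for the surface and I for the interior. When I lies well below S, entry is probably impaired. When they are close, diminished binding may suffice. Because uptake is not proportional to binding, also vary the sphere concentration in vehicle-treated cells and plot interior against surface intensity. Inhibited cells below this curve support an entry defect.

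The binding loss is unexplained and thinly documented. An assay at 4 °C can check for it in the cells at hand.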